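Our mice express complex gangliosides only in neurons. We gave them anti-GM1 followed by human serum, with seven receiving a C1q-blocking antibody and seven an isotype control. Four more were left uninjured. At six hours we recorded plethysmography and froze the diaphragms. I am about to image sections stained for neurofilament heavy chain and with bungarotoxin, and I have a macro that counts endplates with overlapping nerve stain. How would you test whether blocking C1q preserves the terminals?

Judge whether each terminal's branches are still joined together. Six hours after anti-GM1 and complement, an injured terminal may be a scatter of bright neurofilament fragments. Your macro would pass it as innervated, so the isotype mice could look as well preserved as the treated mice even while breathing poorly.

Begin with pilot sections of injured and uninjured diaphragm. Support for this pattern is still narrow, so see for yourself whether the stain breaks up or disappears. Assemble example pictures and write down your scoring rules before looking at the treatment comparison.

Next, conceal the group labels and mark 100 or more endplates in each animal with the neurofilament channel switched off. Switch it on and assign each terminal by eye to one class: normal for unbroken, clearly defined branches, fragmented for separate pieces or dots of any brightness, or absent for background only. Step through the optical slices at every suspected gap. Flattened images can bridge real breaks, while a branch leaving the section can mimic one. The uninjured mice show how uneven a healthy branch can be.

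For each animal, compute 100 × normal / (normal + fragmented + absent). This is your primary outcome, giving seven values per treatment arm. Never add the fragmented terminals to the normal ones, as that recreates the macro's error. Present all three classes, and keep overlap and intensity secondary.

Before interpreting the result, have another blinded reader score the images, and verify that nearly all uninjured terminals were called normal. Stain neighbouring sections to establish that anti-GM1 deposition is comparable between arms, then set your scores against C3c, membrane attack complex and tidal volume. More continuous terminals after C1q blockade would support early cytoskeletal protection, although these sections cannot tell you whether the fragmented ones would recover.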